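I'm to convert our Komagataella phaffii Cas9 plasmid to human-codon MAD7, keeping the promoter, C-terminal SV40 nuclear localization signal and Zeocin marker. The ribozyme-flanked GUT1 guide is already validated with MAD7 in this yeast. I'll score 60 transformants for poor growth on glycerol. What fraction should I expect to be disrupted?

The usual worry would be a dud guide, but this one works with this enzyme in this host.

What I'm taking on trust is that a protein made in one compartment will reach another because it carries an address. Transport also depends on the cargo and the cell, and a stranded protein looks like a dead one. Macrophages can be full of the channel CALHM6 yet release no detectable ATP through it on calcium removal, probably because it hasn't reached their surface.

My nuclease must enter the nucleus on a signal chosen for a different protein. If little gets in, I'll underrate MAD7.

In this yeast, SV40 does serve MAD7 poorly, whether through weak import or a toxic excess in the nucleus, so I expect only a few percent disruption. The signal from the host's Set7 protein can give over ten times more, though the evidence covers just one guide and locus. I'll build both versions, each with a single C-terminal signal, across several human-codon genes, since signal and coding sequence interact. I won't count on host codon optimization, which can abolish editing and reduce colony numbers. For each construct, I'll score 60 colonies and record transformant yield.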